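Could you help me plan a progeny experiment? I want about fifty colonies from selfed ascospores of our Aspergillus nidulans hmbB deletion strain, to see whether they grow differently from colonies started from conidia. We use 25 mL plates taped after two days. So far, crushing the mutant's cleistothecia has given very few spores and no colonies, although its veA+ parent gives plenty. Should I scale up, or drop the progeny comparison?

A quick verdict that this strain cannot produce progeny would confuse its fertility with its response to your plates. Taped and ordinary unsealed plates both give hmbB mutants tiny, nearly empty cleistothecia, and can understate yield several hundredfold. The parent fruits either way, so it gives no warning. Change the setup before scaling up.

1. Pour 40–45 mL of complete medium per 9 cm dish for the mutant and its veA-matched parent. Add minimal medium plates if you need them.
2. Inoculate so that colonies keep free edges. Incubate at 37 °C in complete darkness, with lids on but no tape, Parafilm or airtight box.
3. Include taped and ordinary-depth unsealed plates. The evidence is thin and the need for intermediate oxygen restriction is inferred, so check that this depth works in your dishes.
4. Prepare separate plates for two, four and six weeks, and watch for drying. Expect spores per body to rise roughly tenfold each fortnight from about a thousand, while viability drops from around 1% to below 0.1% and then essentially zero. Collect progeny by week four.
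5. Pick the few normal-sized bodies, about 200 µm across, from the colony perimeter. Record their frequency separately from the miniature ones.
6. Clean, measure and crush at least ten individually. Count under the microscope, taking care to exclude reddish granular debris.
7. Plate at least 100,000 mutant spores, pooling as needed. Percentage viability is 100 × colonies / ascospores plated. The parent should give roughly 30%.
8. Scale up from your own viability figure. At 0.05%, for example, fifty colonies would take 100,000 spores on average, so plate several times that.

Then compare growth, remembering that your colonies represent rare survivors, since deep agar does not restore normal viability. Report agar volume, closure, harvest age and sampling position with the results.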